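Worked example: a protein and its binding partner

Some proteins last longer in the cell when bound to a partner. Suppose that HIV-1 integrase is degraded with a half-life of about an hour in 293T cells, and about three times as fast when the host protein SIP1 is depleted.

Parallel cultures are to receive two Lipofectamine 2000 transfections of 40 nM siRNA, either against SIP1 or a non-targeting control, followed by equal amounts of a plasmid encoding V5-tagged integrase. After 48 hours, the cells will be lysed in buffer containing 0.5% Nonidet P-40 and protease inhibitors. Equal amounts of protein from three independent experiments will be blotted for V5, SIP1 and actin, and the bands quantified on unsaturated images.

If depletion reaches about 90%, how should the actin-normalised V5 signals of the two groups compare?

With half-lives of an hour or less, integrase will be near steady state at 48 hours, so its level equals its synthesis rate divided by its degradation rate constant.

Could siRNA treatment also lower synthesis by reducing plasmid uptake or expression? Both groups receive the same lipid, siRNA dose and plasmid, so the general burden of transfection cancels in the comparison, and nothing here suggests that losing SIP1 alters plasmid expression. Synthesis can reasonably be taken as equal.

Depletion shortens the half-life from about 60 minutes to 20, and abundance falls in proportion. **The actin-normalised V5 signal in SIP1-depleted cells should be roughly one-third of the control signal.**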